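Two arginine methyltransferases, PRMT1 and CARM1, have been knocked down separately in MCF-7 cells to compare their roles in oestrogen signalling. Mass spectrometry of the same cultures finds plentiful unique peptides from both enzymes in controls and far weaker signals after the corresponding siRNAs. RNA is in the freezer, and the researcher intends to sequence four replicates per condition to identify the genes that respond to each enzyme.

An observed change is the sum of a response to lost enzyme, off-target effects and noise. The amount lost equals the starting amount times the fraction depleted. With nothing at the start, only the last two contributions remain. That is the likely outcome for NSD1 in HepG2, whose mRNA is roughly 1% of TBP or less despite reported phenotypes. Hence each arm requires expression in the stock being used. Here the peptides demonstrate both a substantial starting amount and its removal. Sequence as intended and compare each knockdown with its control.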